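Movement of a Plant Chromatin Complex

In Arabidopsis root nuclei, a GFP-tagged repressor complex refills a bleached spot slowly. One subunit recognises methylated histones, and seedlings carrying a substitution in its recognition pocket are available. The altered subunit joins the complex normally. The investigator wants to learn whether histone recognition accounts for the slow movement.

Comparing recovery alone cannot answer this, because a substitution may also break other anchoring contacts. Influenza PB2 illustrates the danger: its cap-pocket mutant F363A assembles, yet sheds RNA polymerase II and moves about fourfold faster. Purify both plant complexes and compare known endogenous partners per recovered complex.

Also confirm directly that histone binding and its dependent function are lost. PB2 F404A retains its partner and normal mobility, but its cap-dependent defect is inconsistent between laboratories. Unchanged movement is informative only when your own construct demonstrably lacks the activity.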